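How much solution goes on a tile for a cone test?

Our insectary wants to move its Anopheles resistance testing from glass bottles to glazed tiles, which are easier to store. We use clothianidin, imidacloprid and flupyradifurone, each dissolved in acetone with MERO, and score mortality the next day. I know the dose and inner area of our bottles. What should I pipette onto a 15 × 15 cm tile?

Best answer: Spread 1125 µl and dry it for 60 minutes. Each mg/ml then gives 50 mg/m². The concentration, however, has to come from a new curve. In Anopheles, all three compounds with MERO are less potent on glazed tiles than in bottles, by up to about 200-fold, so matching mass per area can make susceptible insects look resistant. This is established in a susceptible An. stephensi strain, and you should assume your species needs its own calibration.

Fix MERO at 2000 ppm. For each compound, coat a series covering several orders of magnitude up to 500 mg/m². Flupyradifurone will probably need more for full kill. Add bare, acetone-only and MERO-only controls, because this much MERO is above the WHO sublethal range.

Give triplicate groups of 10 susceptible females 30 minutes of contact, count deaths at 24 hours, and fit mortality against log dose. Take twice each compound's fitted LC99.9 as the first provisional dose to try on your field samples, keeping MERO at 2000 ppm.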